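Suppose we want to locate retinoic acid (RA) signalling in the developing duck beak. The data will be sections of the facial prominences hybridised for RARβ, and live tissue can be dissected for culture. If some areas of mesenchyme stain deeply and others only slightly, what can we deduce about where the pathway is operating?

Every stain is the outcome of three things: the signal present, the gene's response in that tissue, and our ability to detect the transcript. A weak stain cannot tell us which of the three is limiting.

The late chick tailbud shows that this matters. There RARβ is faint, yet a second target, Crabp2, stains clearly and declines in most specimens under RA blockade.

Why should two targets disagree? Their response elements are spaced differently and may be read by different receptor combinations. Or RA may simply be scarce, and Crabp2 easier to detect. Both are only possibilities, and we need not choose, because under either one faint RARβ fails to prove absence.

The disagreement is not established in duck beak, so we must vary the signal while holding tissue and detection constant. Culture matched pieces of prominence with vehicle or with RAR and RXR antagonists, then hybridise both sets for Crabp2 side by side. A decrease can now be attributed to lost signalling. Count any area showing that decrease as RA-responsive, including those with slight RARβ.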